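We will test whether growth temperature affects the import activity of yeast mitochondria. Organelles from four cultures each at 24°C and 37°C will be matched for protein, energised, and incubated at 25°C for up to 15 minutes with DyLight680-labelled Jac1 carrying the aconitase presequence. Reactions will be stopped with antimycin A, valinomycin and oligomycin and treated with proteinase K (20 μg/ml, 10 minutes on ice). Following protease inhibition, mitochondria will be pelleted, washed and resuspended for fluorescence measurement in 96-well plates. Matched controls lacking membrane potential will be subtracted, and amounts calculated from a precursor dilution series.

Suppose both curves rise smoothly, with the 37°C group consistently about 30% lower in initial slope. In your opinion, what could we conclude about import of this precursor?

If the 30% difference were misleading despite good controls, the likeliest source would lie between import and reading. Mitochondria grown at 37°C might be more fragile, losing imported Jac1 during protease treatment and washing. Depolarised controls contain no imported protein to lose, and the dilution series never passes through these steps, so neither would reveal it. However, this requires an extra loss of nearly a third of the matrix contents during mild, cold handling. That is unlikely for otherwise sound preparations, and recovery of a matrix marker in the final pellets would check it.

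A plate also counts all retained dye, including undigested surface precursor and sticky fragments. That background could differ between groups, but each group's own depolarised control removes it to a good approximation. Precursor held in the translocase by the potential could escape subtraction, but its exposed portion should largely be digested and washed away. A residue large enough to create a sustained 30% slope difference is improbable.

The reasonable conclusion is that mitochondria from 37°C cultures import this precursor into a protease-protected location, in a potential-dependent manner, about 30% more slowly per unit of preparation protein. Because both groups were assayed at 25°C, the difference reflects their growth history. It does not establish the cause, which could be lower potential, reduced translocase or motor activity, or less mitochondrial material per milligram. Nor does it measure presequence cleavage or necessarily extend to other precursors or to import in cells at 37°C.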